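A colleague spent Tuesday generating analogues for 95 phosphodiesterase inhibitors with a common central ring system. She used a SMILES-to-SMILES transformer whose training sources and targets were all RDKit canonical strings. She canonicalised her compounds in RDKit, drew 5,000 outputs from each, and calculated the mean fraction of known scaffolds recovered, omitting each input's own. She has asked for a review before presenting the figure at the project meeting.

Her preparation is appropriate, and she can present the figure. The one question worth raising was atom order. When a generator has learned from randomised, aligned pairs, it appears to carry over the beginning of the input and alter the remainder. A canonical string that happens to start in a side group then puts the shared ring system at risk, and rewriting it with that system first can recover more scaffolds.

Her transformer, however, saw only canonical strings during training. It never learned to follow an arbitrary atom order chosen by the user. Moving the central rings to the front would give it an unfamiliar kind of input and could reduce recall. By canonicalising with the same toolkit used for training, she has supplied the format it expects.

The scoring is also sound, since omitting the starting scaffold from both the recovered and known counts prevents credit for mere copying. No rerun is needed. Her slide should state the sampling budget, because recall depends on how many outputs were drawn.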